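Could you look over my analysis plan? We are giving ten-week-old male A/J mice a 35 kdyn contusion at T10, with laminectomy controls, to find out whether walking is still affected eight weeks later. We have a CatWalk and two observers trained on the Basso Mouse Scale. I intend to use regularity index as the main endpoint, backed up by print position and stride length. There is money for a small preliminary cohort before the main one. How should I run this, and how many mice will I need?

Change your main endpoint to girdle support, with four-paw support second. A/J mice look uncoordinated before anyone touches the cord. Expect a regularity index of around 50%, abnormal print positions and short strides in your controls. A mild contusion may add nothing detectable to any of these, so your current plan could declare impaired mice recovered. Support patterns can still shift when step order is already poor.

Here is how I would proceed.

1. **Define the outcomes in advance.** For girdle support, add the time on just the two forepaws to the time on just the two hindpaws, divide by total analyzed time, and multiply by 100. For four-paw support, take the percentage of time with every paw down.

2. **Take the preliminary cohort to week eight.** Include both injured mice and laminectomy controls, and downgrade any measure that fails to separate them. My ranking has little independent confirmation, so this is your check on it.

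3. **Size the main cohort from those data.** Allow about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05. A difference of one standard deviation would call for about 16 per group.

4. **Keep the injury mild.** The walkway requires plantar stepping, which A/J mice generally do not regain after 60 kdyn. Hitting harder to enlarge the effect could leave you with no usable prints.

5. **Collect three or more continuous crossings per animal.** Average them and record their speeds.

6. **Compare against your concurrent A/J controls.** Use two-sided tests, since you should not presume the direction. Avoid the familiar 95–100% regularity norm, which would label your healthy mice as injured.

7. **Check the effect of speed.** Slower animals spend longer on several paws, so see whether the group difference remains with speed in the model.

8. **Read the result alongside your Basso scores.** If your observers still see a deficit and the walkway shows none, suspect the gait readout before concluding that the mice have recovered.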